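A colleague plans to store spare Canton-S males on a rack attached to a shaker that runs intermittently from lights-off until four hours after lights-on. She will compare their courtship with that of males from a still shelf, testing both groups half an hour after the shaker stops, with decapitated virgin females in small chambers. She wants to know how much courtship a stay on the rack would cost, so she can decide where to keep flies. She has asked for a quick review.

Two groups are enough here. Shaking experiments mislead when a 12-hour overnight run, which leaves courtship roughly intact, is taken to show that sleep loss is harmless. They also need a control with equal shaking over a shorter window if the aim is to rule out the amount of shaking as the cause. Her rack runs for 16 hours, so she should expect a severe drop, and she only needs its net size. Whatever causes it, her storage decision is the same. She should run the comparison as planned.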